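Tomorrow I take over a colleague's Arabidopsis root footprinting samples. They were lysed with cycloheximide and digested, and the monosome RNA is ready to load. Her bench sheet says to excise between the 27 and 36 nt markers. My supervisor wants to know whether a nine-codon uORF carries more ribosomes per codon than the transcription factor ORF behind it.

I'll cut from 20 to 38 nt instead. Her band would miss vacant-A-site footprints of roughly 21–25 nt, which occur despite cycloheximide. They can pile up near start codons and, going by just one lab, at stops and in leaders. Nine codons offer hardly any other kind of position, so I'd probably shortchange the uORF, if only slightly.

Since abundance and patterns vary between labs, I'll check ours. Once I've confirmed that the short reads are periodic, I'll calculate the uORF-to-main-ORF density ratio with and without them and show my supervisor both.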